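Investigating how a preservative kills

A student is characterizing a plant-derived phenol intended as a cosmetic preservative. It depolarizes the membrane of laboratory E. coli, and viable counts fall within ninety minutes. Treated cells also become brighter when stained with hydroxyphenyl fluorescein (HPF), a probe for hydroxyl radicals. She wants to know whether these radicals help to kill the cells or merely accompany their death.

It is tempting to add the iron chelator 2,2′-dipyridyl and dismiss radicals if survival fails to improve. That reasoning assumes that the chelator suppresses radicals and adds no injury. Alongside a membrane-active compound, however, it can raise the radical signal, DNA damage and lethality. Showing that it is harmless alone, or protects against another stress, cannot exclude this. The essential measurement is the signal in cells receiving both agents.

1. Grow at least three independent cultures. Divide each between solvent and preservative, both with 0, 250 and 500 µM dipyridyl.
2. Measure colony-forming units (CFU) and flow cytometric HPF fluorescence in all six conditions, each with a no-dye control.
3. Within each chelator dose, calculate log reduction as log10(CFU without preservative / CFU with preservative).
4. Read the two measurements together. A fall in both suggests that radicals contribute. A baseline signal with continued killing suggests that they are not required. A persistent or rising signal makes the test inconclusive. Greater killing indicates an interaction with the chelator, while unchanged killing could, in principle, hide protection offset by harm.
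5. Even if dipyridyl protects, compare killing and HPF aerobically and anaerobically without it. Use anaerobic starter cultures and oxygen-purged medium, and confirm that an obligate aerobe fails to grow. Undiminished killing shows that reactive oxygen is not required, although it may contribute in air.

HPF is imperfectly specific, so accept the usual interpretation when the signal demonstrably falls and the anaerobic results agree. If unchanged survival is your only evidence, report that suppression was not verified and the role of radicals remains unresolved.

Evidence for the harmful interaction is narrow, and its frequency is unknown. Dipyridyl can protect against other membrane-active agents, including eugenol and colistin, so use these steps to establish how your own compound behaves.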